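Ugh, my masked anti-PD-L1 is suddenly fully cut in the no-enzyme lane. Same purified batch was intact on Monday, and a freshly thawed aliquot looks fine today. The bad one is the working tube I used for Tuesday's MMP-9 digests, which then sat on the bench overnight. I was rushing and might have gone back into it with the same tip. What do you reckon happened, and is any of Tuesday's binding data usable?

Most likely you carried MMP-9 into the working tube on that tip, and a trace is plenty given a night at room temperature. The intact aliquot says the batch is fine. Microbial growth is a distant second, mainly if the buffer wasn't sterile.

To confirm, run the bad tube beside a deliberate MMP-9 digest on a reducing gel. Matching bands fit carryover, although other proteases can cut the same linker. For a firmer answer, spike a little into fresh antibody with and without 10 mM EDTA, and leave it overnight at 37 °C beside an unspiked control. Cleavage blocked by EDTA points to a metalloprotease, while cloudiness or extra fragments suggest microbes.

Some of Tuesday's data is probably usable, depending on when you drew each sample:

- The digested samples should be fine if cleavage was complete and they were taken before the overnight sit, since they were meant to see MMP-9 anyway.
- The undigested control is suspect if it was drawn after the possible double dip, especially if it had a mock incubation at 37 °C. Cleavage would make the mask look leakier and shrink the fold shift.
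- Any time course or enzyme titration needs repeating, because cutting may have started early.

If Tuesday's no-enzyme sample looked intact on a gel and its EC50 matches earlier masked runs, I'd keep the data as provisional. A leftover frozen that day would also be worth running, but one kept unfrozen may have gone on digesting. Without that evidence, keep the unmasked curve and don't quote a masking ratio. Even a few percent cleavage can noticeably shift a well-masked curve, so I'd repeat the pair before it goes in a figure.

Bin the working tube after testing, and replace any buffer that tip might have touched. For the repeat, use single-use aliquots, cap the no-enzyme control before opening the MMP-9, and put a little of each sample into SDS buffer and heat it as you load the binding plate.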